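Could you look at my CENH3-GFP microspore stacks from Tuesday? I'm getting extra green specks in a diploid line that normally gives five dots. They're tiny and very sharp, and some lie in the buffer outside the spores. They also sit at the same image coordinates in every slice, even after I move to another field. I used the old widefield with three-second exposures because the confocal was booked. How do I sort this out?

These are almost certainly hot pixels on the camera. Anything in the sample would move with the stage and blur through focus, whereas hot pixels stay put and get brighter with long exposures.

1. Confirm it by taking a three-second exposure with no light reaching the camera, using Tuesday's gain and binning. The same specks should appear.
2. Take 10 to 20 of these dark frames at the usual camera temperature and make a median projection in Fiji.
3. Subtract that image from every slice of a copy of your stacks using Process > Image Calculator, before any projection or deconvolution.
4. If specks remain or are saturated, replace those pixels with the median of their neighbours. Remove Outliers with a radius of 1 pixel is a quick alternative, but check that it leaves real centromeres intact.
5. Recount, accepting only dots that lie within the nucleus and come into and out of focus over adjacent slices. You should be back to five, or occasionally four where two overlap.

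Tuesday's data should be usable unless a speck obscures a centromere. Next time, let the camera cool fully if it has cooling, switch on any defect correction, and take dark frames in the same session. If the dark frame is unexpectedly clean, image a blank slide and ask the facility manager to check the camera and light path.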